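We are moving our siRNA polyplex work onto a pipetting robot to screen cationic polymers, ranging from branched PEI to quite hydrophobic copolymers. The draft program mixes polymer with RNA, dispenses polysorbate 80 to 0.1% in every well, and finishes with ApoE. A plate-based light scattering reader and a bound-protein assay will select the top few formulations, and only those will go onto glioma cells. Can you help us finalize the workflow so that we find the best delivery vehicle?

Delete the polysorbate dispense, add ApoE straight to the polyplexes, and rank candidates in cells. The precoat belongs to solid nanoparticle protocols. On polyplexes it can remove essentially all uptake while increasing bound ApoE and leaving size and charge unremarkable. Both of your selection assays could therefore promote inactive wells. Programming a smaller dose is unreliable too, as dilute polysorbate can destabilize PEI complexes.

Set up the run as follows.

1. Have the worklist compute picograms of polymer by multiplying siRNA picomoles, nucleotides per duplex, N/P ratio and mass per protonatable unit. For PEI, enter 43 g/mol and begin around N/P 7. Each copolymer needs its own values.
2. Dispense polymer into siRNA in 10 mM HEPES, pH 7.2, and pause for 30 minutes.
3. Split each formulation. Bring one portion to 12.5 µg/mL ApoE, give its partner an equal volume of buffer, and hold both at room temperature for an hour.
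4. Transfer 50 pmol labelled siRNA per well to 24-well cultures in serum-free medium, reserving wells for free siRNA. Incubate for 24 hours.
5. Read by flow cytometry after trypan blue quenching, or sticky hydrophobic candidates will score too highly.
6. Assess binding in duplicate preparations by two 10-minute spins at 12,500 g, followed by SDS-PAGE with an ApoE standard. Use this only as supporting information.
7. Test the leaders for knockdown and vary their ApoE dose, which has not been optimized.

PEI will probably improve only slightly, while hydrophobic members may improve by half or more. That pattern rests on very few polymers, and your paired wells will show whether it extends to your library. If the robot needs a wetting agent, check its effect on uptake without ApoE before admitting it to the screen.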